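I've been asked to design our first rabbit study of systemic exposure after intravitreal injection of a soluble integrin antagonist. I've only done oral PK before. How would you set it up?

I'd run an intravitreal group of four to six rabbits and an IV bolus group of three or four. The IV arm matters because exit from the eye usually controls the plasma half-life, much like a sustained-release oral dose, so you need clearance measured separately. New Zealand Whites are standard, but choose Dutch Belted if melanin binding is plausible.

Have a trained operator inject 50 µL into one eye through a 30G needle, about 2 mm behind the limbus, avoiding the large lens. Use general and topical anaesthesia, analgesia and povidone-iodine. The formulation should be sterile, isotonic, near neutral and very low in endotoxin. Hold the needle in for 30 seconds, record any reflux, and check pressure and inflammation afterwards.

Assuming a small molecule, bleed predose and at 0.25, 0.5, 1, 2, 4, 8, 12, 16, 24, 48 and 72 hours. Slow transit between vitreous and blood can delay the peak to 10 to 24 hours, but some drugs peak early, so simulate both direct transfer and slow transit beforehand. For a protein, extend to four weeks and check anti-drug antibodies. Start IV sampling at 2 to 5 minutes.

Check assay sensitivity first, because plasma levels will be far below those you see orally, often under 1 ng/mL. Dosing both eyes doubles exposure, if your ethics approval allows it.

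Collect vitreous, aqueous and retina-choroid at necropsy. If you also need a vitreal half-life, add two or three animals at each of four or five terminal times. You can then model any delay by fixing the vitreal and IV parameters and fitting a transit compartment's rate to the plasma data. A two-rabbit pilot will show when your drug peaks and whether your sampling window is right.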